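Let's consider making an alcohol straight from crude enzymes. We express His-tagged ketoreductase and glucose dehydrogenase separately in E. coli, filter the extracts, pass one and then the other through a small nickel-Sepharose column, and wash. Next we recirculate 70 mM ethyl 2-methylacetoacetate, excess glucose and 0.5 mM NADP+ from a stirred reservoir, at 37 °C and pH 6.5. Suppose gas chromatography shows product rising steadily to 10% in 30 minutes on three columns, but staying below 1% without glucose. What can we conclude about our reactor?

We can conclude that our reactor works: the column captures active enzymes directly from crude extracts and reduces the ketoester to its alcohol, using glucose to regenerate NADPH.

Ten per cent of 70 mM is 7 mM product, formed at an average of about 0.23 mM per minute. We supplied only 0.5 mM cofactor, so each molecule must have been reduced and reoxidised about 14 times on average. We also supplied it as NADP+, which cannot reduce the ketone until the dehydrogenase has converted it to NADPH. The result without glucose fits this, and shows that reductants carried over from the extracts contribute little. Because we washed the columns before starting, the activity comes from material they retained, and agreement among three columns shows that the preparation is reproducible.

We might wonder whether loading the extracts one after the other leaves the enzymes in separate bands, so that they exchange cofactor less efficiently than if we had premixed them. Some banding is quite possible, but the cofactor is dissolved and travels with the liquid. NADPH made in one band reaches the other either immediately downstream or on the next circuit through the reservoir. Banding could limit the rate, especially at slow flow, but it could not create product, and our 14 turnovers show that the exchange is taking place. It would matter for finding the fastest arrangement, and it leaves our conclusion about this one intact.

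The steady rise also tells us that the system stays active over the half hour, with the 10% conversion marking an early point in a reaction that is still proceeding. We have thus combined enzyme capture, immobilisation and cofactor recycling in one small column, without purifying either enzyme beforehand, and can go on to recirculate for longer to make more alcohol.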